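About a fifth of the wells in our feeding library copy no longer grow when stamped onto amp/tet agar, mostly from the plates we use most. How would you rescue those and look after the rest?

I'd rescue them in liquid without tetracycline. Repeated thawing has probably left too few viable cells for a pin to transfer, and tet is hard on damaged cells. Keep the plate on dry ice, scrape a generous amount from each failed well into 1 mL of LB, recover for an hour at 37°C, then add ampicillin or carbenicillin to 50 µg/mL and shake for up to two days. Include a good well and a blank. Also stamp a rarely used plate on your current agar to rule out a bad batch.

Streak whatever grows onto amp/tet, pick single colonies and sequence the inserts, because a nearly dead well is easily taken over by a neighbor. Freeze verified clones in 15 to 25% glycerol. For wells that stay dead, go back to the master or another lab's copy, reorder, or reclone into L4440 and transform HT115.

Copy the heavily used plates now, since their surviving wells are declining too. Make two sets from fresh overnight cultures, one for work and one as an archive in a different -80°C freezer. Keep plates on dry ice when out, peel seals while frozen to avoid cross-contamination, and reseal with fresh foil. Tally thaws on the lid and replace working plates after about five. Individual tubes of your favorite clones will spare the plates much of their handling.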